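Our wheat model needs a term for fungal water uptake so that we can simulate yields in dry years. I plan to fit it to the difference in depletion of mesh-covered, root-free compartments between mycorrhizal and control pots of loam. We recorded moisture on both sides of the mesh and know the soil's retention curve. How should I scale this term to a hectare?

Control compartments can stay wet because mesh in drying loam behaves like a partial air gap. Hyphae may simply restore flow your model already includes, so your term could count it twice.

Before scaling, run evaporation tests on fungus-free cores with and without mesh, placing tensiometers on either side of mid-height. Match each pot's outside potential to the upper sensor, and convert the lower readings into expected compartment moisture. Verify that controls follow the mesh expectation, and fit only depletion exceeding the no-mesh expectation. Evidence across soils is sparse, so repeat this for each soil modeled.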